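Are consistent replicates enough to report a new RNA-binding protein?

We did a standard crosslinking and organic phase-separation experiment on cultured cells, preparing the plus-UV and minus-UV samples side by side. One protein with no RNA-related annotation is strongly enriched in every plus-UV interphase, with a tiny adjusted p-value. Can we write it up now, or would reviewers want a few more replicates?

More replicates would only repeat a bias built into the design. An interphase containing crosslinked complexes also retains more free protein, so your minus-UV tube understates the background. What you have so far is a UV-enriched candidate, and two experiments can take it further.

First, label cells by SILAC, irradiate one population, and merge equal amounts before extracting. Both labels now experience the same carryover. With CL as the irradiated intensity and nCL as the control, (CL − nCL)/(CL + nCL) gives the bound fraction of recovered protein. Be skeptical if it falls below half, or if your protein is scarce beside established binders.

Second, split purified material that has seen no protease, digest one half with RNase, and run a western blot. RNA holds crosslinked protein back, so claim binding only if digestion boosts the band at the expected mass. Include minus-UV material, a known binder, a nonbinder, and an RNA stain.

Matching bands mean mostly free protein, whatever the p-value. Binding would remain possible, but would need independent evidence from cells.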